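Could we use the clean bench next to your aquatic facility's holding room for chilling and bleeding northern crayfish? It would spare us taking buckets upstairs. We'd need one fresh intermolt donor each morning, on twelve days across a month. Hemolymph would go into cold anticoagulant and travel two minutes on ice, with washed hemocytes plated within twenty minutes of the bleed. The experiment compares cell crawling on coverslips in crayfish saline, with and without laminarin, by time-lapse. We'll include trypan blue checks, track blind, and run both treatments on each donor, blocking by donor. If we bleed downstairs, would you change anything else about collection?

Twelve donors over a month will not be twelve equivalent sources of cells. Hemocyte counts and reactivity vary with molt stage, time of day, health and time in holding. Using intermolt animals each morning narrows the first two, and running both treatments on every donor keeps the remaining differences from lining up with laminarin. Donor and day are inseparable here, but the block absorbs both, and the question doesn't require telling them apart.

The hemocytes themselves are a mixture of hyaline, semigranular and granular cells, which differ in fragility and behavior. A long or warm journey could selectively lose the reactive ones or trigger degranulation before treatment. Two minutes on ice in anticoagulant gives little opportunity for that, particularly with plating inside twenty minutes. Trypan blue will show membrane damage, though not activation, and any modest handling effect will be shared by both portions of the bleed. Washing into saline removes the anticoagulant that would otherwise hamper adhesion.

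Then I wonder whether downstairs differs from upstairs in something the cells can sense. Tank water carries microbial glucans and endotoxin, which could stimulate the controls and shrink the laminarin contrast. But the work would be on a clean bench next to the holding room, away from tank splash, and the animal's own wet shell is the nearer source on either floor. Skipping the bucket trip should, if anything, reduce stress before the bleed.

Could later donors differ from earlier ones because bleeding happened nearby? Crayfish can respond to hemolymph from injured neighbors, so repeated exposure would be a concern for the stock. Those cues travel through water, however, and this hemolymph goes into a tube and leaves on ice. Nothing described connects the bleeding to the holding water, so proximity alone gives me no reason to expect that drift.

I see no need to change anything else about collection. Use the downstairs bench and keep the rest of your protocol as it is.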